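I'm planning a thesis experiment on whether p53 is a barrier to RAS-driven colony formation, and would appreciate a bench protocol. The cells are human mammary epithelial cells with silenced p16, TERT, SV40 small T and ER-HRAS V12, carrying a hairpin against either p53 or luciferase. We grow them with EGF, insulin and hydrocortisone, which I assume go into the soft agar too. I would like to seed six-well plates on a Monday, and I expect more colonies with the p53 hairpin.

Keep EGF, insulin and hydrocortisone out until Thursday. When they are present from the beginning, these cells form many colonies even with p53 intact. Your p53 hairpin would add little, and you could wrongly decide that p53 does not matter.

1. Before plating, confirm p53 knockdown by Western blot.
2. On Monday, set 2 ml of 1% agar in each well, without the three supplements. Allow three wells per line.
3. Wash both lines to remove their supplemented growth medium.
4. Add 20,000 cells per well in 2 ml of 0.4% low-gelling agarose in DMEM with 10% fetal calf serum. Leave the supplements out of this layer too, but do include the serum.
5. Once it sets, add 1 ml of DMEM with 500 nM 4-hydroxytamoxifen and no supplements, so that RAS is induced from plating.
6. On Thursday, swap the overlay for DMEM containing 500 nM 4-hydroxytamoxifen, 5 ng/ml EGF, 5 µg/ml insulin and 500 ng/ml hydrocortisone.
7. Change the medium again after one week, and count colonies two weeks from plating.

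Expect the luciferase controls to give fewer colonies than they would with constant supplements, and the p53 hairpin to give substantially more than those controls. The likely explanation is that plentiful supplements relieve a stress that would otherwise engage p53, but your conclusion need not rest on that.

Three days is a practical duration rather than a proven optimum, and the delay is not proven better than continuous feeding side by side. Should you find yourself about to report no effect, first plate one batch of each line under both schedules, in triplicate on one day. If neither separates them, look at p53 function, knockdown, RAS induction and viability.

Start Monday's run with the delayed supplements, and describe a knockdown advantage in your thesis as p53 limiting colony formation after transient supplement withdrawal.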